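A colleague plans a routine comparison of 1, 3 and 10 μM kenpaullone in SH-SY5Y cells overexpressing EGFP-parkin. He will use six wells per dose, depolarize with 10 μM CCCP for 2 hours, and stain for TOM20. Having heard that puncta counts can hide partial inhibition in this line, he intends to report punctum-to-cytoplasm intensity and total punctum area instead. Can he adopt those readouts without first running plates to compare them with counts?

Yes. With this line, inhibitor range and CCCP treatment, intensity and area detect partial inhibition that mean puncta per cell can miss. Counts do rise on depolarization, which makes them look more trustworthy than they are. Their weakness most plausibly comes from one or two large puncta losing size and brightness while their number holds, with greater counting noise the less likely explanation.

He should compute the ratio within each cell, taking mean EGFP fluorescence in the puncta over mean fluorescence in the cytoplasm that is left. Area is the sum over that cell's puncta, and his size filter must let large clusters through. Cells with no puncta contribute zero area and cannot be given a ratio, so their proportion belongs in the results. He should also view the TOM20 images, since a shift in how mitochondria cluster might affect both readouts apart from recruitment.

A comparison on three or more plates would be called for before a large screen with a different inhibitor, stimulus or line. For this experiment, he should go ahead as planned.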